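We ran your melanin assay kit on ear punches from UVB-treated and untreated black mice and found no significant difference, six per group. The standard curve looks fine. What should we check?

The likeliest explanation is that existing pigment is masking the tan. Black mouse ears contain plenty of dermal and hair melanin, so an epidermal increase may barely shift a whole punch. With repeated UVB to one face, at least in C57BL/6J mice, dermal melanin can also rise on that face and fall on the shaded one, leaving the total nearly unchanged. A good standard curve doesn't test extraction from tissue.

I'd check these in order:

- Stain cross sections of any remaining ear with Fontana-Masson, comparing the epidermis and dermis of each face with the same face in untreated mice. More epidermal pigment after UVB, or opposite changes in the two dermal layers, means the punch assay is missing a real response.
- If there is no tan, measure the dose at ear height and review the timing. Clear pigmentation usually takes two to four weeks of repeated exposure.
- Recalculate per punch area. UVB thickens ears, so dividing by weight or protein can cancel an increase.
- Look for a dark pellet after extraction. If present, mince and heat longer, typically in 1 M NaOH at 80 °C for one to two hours if compatible with the kit instructions, treating standards identically.
- Spin extracts clear and confirm that a twofold dilution halves the blanked signal. An albino ear makes a good tissue blank.

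Next time, pool two punches from matched positions per mouse, and consider assaying only the exposed epidermis, separated with dispase. Six per group detects only large differences, so check the confidence interval before concluding there was no effect. For a modest tan, I'd make histology the main readout.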